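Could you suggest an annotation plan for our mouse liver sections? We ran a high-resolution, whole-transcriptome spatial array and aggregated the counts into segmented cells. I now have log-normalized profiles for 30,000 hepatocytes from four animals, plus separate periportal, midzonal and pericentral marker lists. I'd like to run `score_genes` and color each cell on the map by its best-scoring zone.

In spatial counts, as in dissociated cells, the most abundant genes differ enormously in expression. Binned controls therefore match abundant markers badly, shifting each list differently, and one zone can swallow your map despite separate markers.

Use Adjusted Neighborhood Scoring instead. Pool all hepatocytes, order genes by mean expression, and discard markers in the top 50. For each list, remove its genes from that ordering and give every marker the 100 consecutive genes whose average best matches its mean. Within each cell, average the marker-minus-control-mean differences, then color by the highest result.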